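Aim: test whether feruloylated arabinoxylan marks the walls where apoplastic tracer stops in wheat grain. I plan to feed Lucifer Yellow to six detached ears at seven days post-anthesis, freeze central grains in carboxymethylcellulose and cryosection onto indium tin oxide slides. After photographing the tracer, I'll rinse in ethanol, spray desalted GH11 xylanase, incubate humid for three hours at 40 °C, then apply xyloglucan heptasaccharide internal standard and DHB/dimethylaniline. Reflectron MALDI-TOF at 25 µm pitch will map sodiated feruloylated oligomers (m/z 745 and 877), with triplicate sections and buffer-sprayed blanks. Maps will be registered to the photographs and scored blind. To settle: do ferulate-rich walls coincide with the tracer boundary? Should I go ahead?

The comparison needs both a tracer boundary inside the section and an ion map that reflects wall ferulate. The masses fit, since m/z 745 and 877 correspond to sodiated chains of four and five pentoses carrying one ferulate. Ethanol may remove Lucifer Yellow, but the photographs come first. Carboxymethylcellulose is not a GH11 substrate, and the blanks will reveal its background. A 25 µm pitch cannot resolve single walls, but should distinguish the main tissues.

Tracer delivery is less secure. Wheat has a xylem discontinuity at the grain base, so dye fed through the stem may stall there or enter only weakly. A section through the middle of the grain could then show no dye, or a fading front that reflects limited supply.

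Poor delivery would at least show in the first photographs, whereas a misassigned ion would go unnoticed. Are these masses unique among xylanase products? Singly acetylated chains of five and six pentoses appear at 743 and 875, and their M+2 isotopes overlap the targets unless resolving power approaches 70,000. Enzyme-free blanks cannot expose this.

Mass alone does not say which species dominates. Experimental data on developing wheat, though sparse, indicate that young grain yields abundant acetylated oligomers and very little feruloylated signal. At seven days, the supposed ferulate map therefore risks being largely an acetyl map.

The acetyl groups must come off without alkali, which also removes ferulate. The experiment should proceed with a ferulate-sparing acetylxylan esterase added to the xylanase. Adjacent sections given xylanase alone provide the check: the esterase should abolish 743 and 875 while leaving genuine peaks at 745 and 877.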